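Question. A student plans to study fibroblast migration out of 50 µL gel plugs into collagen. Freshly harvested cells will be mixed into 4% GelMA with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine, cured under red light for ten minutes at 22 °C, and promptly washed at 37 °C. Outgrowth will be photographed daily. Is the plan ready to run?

Model answer. The plan treats a solid product as a fully reacted one. Polymerising mixtures can set early, so embedded cells remain exposed to starting material until it is removed.

Most of the DMA may be unreacted in these plugs, and warmth greatly increases its toxicity, probably by speeding entry into cells. Even a prompt wash at 37 °C warms them before it clears the monomer. The resulting deaths would reduce outgrowth and be mistaken for poor motility.

The plan therefore needs revising. The student should cure at 4 °C, wash once or twice for ten minutes in 3 mL of equally cold medium, and warm the plugs only after a further medium change. A cell-free plug should withstand an hour at 37 °C, and viability should be checked on days 0, 1 and 7. Because prior chilling stiffens some GelMA gels, and stiffness affects migration, chilling time must be standardised and stiffness measured.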